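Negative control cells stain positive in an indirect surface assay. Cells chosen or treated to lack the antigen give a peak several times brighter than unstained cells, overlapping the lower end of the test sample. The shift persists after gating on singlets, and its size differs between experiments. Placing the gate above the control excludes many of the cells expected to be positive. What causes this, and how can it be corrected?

The likeliest cause is nonspecific antibody binding, usually from excess secondary or insufficient washing, which would also explain the variation between experiments. The main alternative is that the control cells really carry some antigen, since knock-downs and enzyme treatments rarely remove it all.

To separate these, run the control cells unstained, with secondary alone, with a concentration-matched isotype plus secondary, and with the full stain. Include a knockout or established negative line if possible. Give each cell type or treatment its own unstained tube, because autofluorescence can differ, and add a viability dye, because singlet gating leaves sticky dead cells in.

If secondary alone is bright, titrate it from about 1:200 to 1:2,000 and spin out aggregates at 12,000 g for 10 minutes. Block with 5% serum from the secondary's host, stain on ice and wash three times after each antibody. For cells with Fc receptors, use an Fc block that the secondary won't recognise and a cross-adsorbed F(ab')2 secondary.

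If secondary alone is clean but the isotype or true negative is bright, titrate the primary, starting around 10 µg/mL and working down to the best separation. Should that fail, try another clone or a directly conjugated antibody.

If only the fully stained control is bright and the true negative is clean, the signal is probably residual antigen. Confirm it with an antibody to another epitope or a western blot, then improve the depletion or use a knockout. More blocking won't help, and gating above this control will discard real positives.

Where overlap remains, report background-subtracted median fluorescence instead of percent positive, since no gate can cleanly divide overlapping peaks. Keep cell numbers, staining volumes, times and detector settings fixed, and include the same reference sample in each run so that experiments can be compared.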